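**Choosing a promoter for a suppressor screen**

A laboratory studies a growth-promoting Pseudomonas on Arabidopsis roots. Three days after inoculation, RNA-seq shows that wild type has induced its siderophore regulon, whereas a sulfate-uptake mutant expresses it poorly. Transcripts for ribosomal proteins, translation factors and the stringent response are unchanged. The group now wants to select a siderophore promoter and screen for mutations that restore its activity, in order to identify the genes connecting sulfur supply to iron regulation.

The screen assumes that a specific connection exists. Yet a mutant that has become quiescent on roots will miss whatever wild type induces there, and its suppressors may merely restore nutrition. The unchanged transcripts offer no protection against this error, because RNA-seq measures shares of the RNA pool rather than ongoing synthesis. Before choosing a promoter, test whether the mutant can switch on an unrelated gene.

1. Equip both strains with an anhydrotetracycline-inducible fluorescent reporter and confirm induction in culture. A constitutive reporter will not do, because old protein stays fluorescent.
2. Find the shortest pulse that clearly separates wild type on roots from vehicle controls.
3. Induce one set of plants shortly after inoculation and another on day three, each with vehicle controls. Both times are essential. The early pulse shows that the inducer arrives and the reporter works, while the late pulse tests the state that was sequenced.
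4. Count all bacteria using an independent label. For each biological replicate, divide cells above the vehicle threshold by total cells. Compare with time-matched wild type, since only a minority may respond.
5. Measure viable counts in parallel, because dead cells are also dark.

An early response that vanishes in viable mutants indicates quiescence and removes the rationale for this screen. A preserved response justifies looking for specific regulation or differences in local environment. If wild type does not respond, the assay is uninformative.

Two checks follow. Delete the iron repressor in both backgrounds, if the strain tolerates this, and measure a target transcript. A double mutant that is derepressed in culture but low on roots shows that the repressor is not responsible. Then supply usable sulfur and, separately, complement the transporter. Restored growth and expression implicate shortage without proving a regulatory link.

This behavior is documented for one species in cultured macrophages, so on roots it remains a possibility to test. Meanwhile, report only reduced regulon expression.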